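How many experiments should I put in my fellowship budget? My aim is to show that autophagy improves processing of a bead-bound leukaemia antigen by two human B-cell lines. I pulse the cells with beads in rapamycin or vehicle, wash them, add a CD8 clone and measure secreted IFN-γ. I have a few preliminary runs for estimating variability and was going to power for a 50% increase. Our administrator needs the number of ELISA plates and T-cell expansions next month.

IFN-γ reports the drug's effect on the whole coculture, of which processing is only one part. Rapamycin-treated B-cell lines can elicit less IFN-γ despite induced autophagy and extensive washing, even with minimal peptide. Viability, uptake and surface MHC-I may all look normal. Budget for a net decrease, and for a peptide arm, because no number of bead-only repeats can establish your aim.

1. Titrate beads and minimal peptide to similar, subsaturating responses. Too much peptide can hide suppression.

2. Pilot both antigens with vehicle and every drug dose in each line. The evidence for suppression is narrow, so use this pilot to establish its direction and size in your cells.

3. For each run and antigen, calculate R = IFN-γ with drug / IFN-γ with vehicle. Then calculate D = ln R(beads) − ln R(peptide). Plan to test D directly against zero, assuming general suppression scales both arms equally. Two reduced ratios with D near zero suggest general suppression.

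4. Use n ≈ 8(s/d)² + 2 independent experiments for 80% power at two-sided α = 0.05. Here d is the log effect sought and s is the standard deviation across experiments. Use ln R for the net decrease and D for your processing aim. For illustration, if D had s = 0.4 and you sought d = 0.4, roughly a 1.5-fold difference between ratios, you would need ten experiments per line.

5. Include a carryover test, in which supernatant from washed, treated cells is added to T cells stimulated by untreated, peptide-loaded cells.

6. Include a second perturbation, with labelled-bead uptake and surface MHC-I measured for each treatment. Starvation can increase uptake, chloroquine and 3-methyladenine can lower peptide responses, and a null result after partial ATG5 knockdown says little. Only a bead-specific change unexplained by uptake counts towards processing.

7. Multiply the larger n by two lines, two antigens, the number of treatments including vehicle, and your replicate wells. Add standards and the controls above, then convert wells into plates and T-cell numbers.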